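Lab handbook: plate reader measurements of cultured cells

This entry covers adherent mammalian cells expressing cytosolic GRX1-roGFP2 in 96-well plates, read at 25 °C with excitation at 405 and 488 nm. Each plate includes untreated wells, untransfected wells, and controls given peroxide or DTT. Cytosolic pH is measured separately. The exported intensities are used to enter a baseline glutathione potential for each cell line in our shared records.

The signal arises as glutathione sets the balance between the sensor's dithiol and disulfide forms, which have different excitation spectra. Translating that balance into millivolts requires the midpoint of the whole protein.

1. Subtract the untransfected signal and form the 405/488 ratio, R, because autofluorescence distorts ratios.
2. Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)] from the control wells. The factor k, oxidized over reduced 488 nm intensity, corrects for unequal brightness.
3. Set E°′ to −290 mV for our N-terminal fusion. Glutaredoxin is a catalyst, but tethering it can change the sensor's disulfide stability. The familiar −280 mV of unfused roGFP2 would bias every record about 10 mV toward oxidation.
4. Confirm that value when possible by titrating fused and unfused protein together in DTT redox buffers, since it is only thinly documented. Other linkers, partners or orientations need their own titration.
5. Compute E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7). Flag OxD outside 0.1–0.9, where small errors grow large.
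6. Record E°′ and pH so that others can compare entries.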